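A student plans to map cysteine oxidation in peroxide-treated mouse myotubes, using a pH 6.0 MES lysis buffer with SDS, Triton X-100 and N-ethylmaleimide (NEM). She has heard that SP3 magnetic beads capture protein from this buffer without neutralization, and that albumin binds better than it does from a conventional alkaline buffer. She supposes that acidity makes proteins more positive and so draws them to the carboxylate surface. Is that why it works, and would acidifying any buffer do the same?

Capture from this buffer is efficient. In 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, roughly nine-tenths or more of pure albumin binds. Mouse cell protein also binds well at this pH, including in the presence of 100 mM NEM. From a conventional mixture of Tris, urea and salt at pH 8.2, about a fifth of albumin is lost.

The explanation is less certain than the effect. Capture probably occurs because ethanol aggregates protein onto the beads, which would not require the charge attraction the student imagines. Nor does albumin's behavior show that acidity helps. The two buffers also differ in detergents and urea, either of which could account for the gap. Simply acidifying some other buffer therefore may not give the same recovery.

For the myotubes, the procedure does not depend on settling the mechanism. Raising the pH before binding would only lengthen it.

1. Prepare lysates in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM NEM, withholding NEM from the total-thiol controls.
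2. Fragment the DNA by shearing, and heat for 30 minutes at 55 °C.
3. To 200 µg of protein in 200 µl, add 40 µl of beads at 50 µg/µl and then 400 µl of absolute ethanol.
4. Mix, recover the beads magnetically and wash them in two changes of 80% ethanol.
5. Digest the bound protein in 50 mM HEPES, pH 7.7, using one part each of trypsin and Lys-C per hundred parts of protein.
6. Combine the digest with a second eluate. Expect about half the starting mass or more, after the combined losses of the whole preparation.

The student should reserve mildly alkaline buffer for digestion and any TMT labeling, and put all her myotube lysates, blocked or unblocked, onto the beads at pH 6.0.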